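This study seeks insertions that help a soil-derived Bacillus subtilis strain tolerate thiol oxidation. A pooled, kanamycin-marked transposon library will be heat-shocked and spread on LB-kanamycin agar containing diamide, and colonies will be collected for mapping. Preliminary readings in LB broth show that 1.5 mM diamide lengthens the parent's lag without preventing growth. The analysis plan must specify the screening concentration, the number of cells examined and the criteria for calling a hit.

The screening concentration will come from an agar pilot centred on one tenth of the broth value. Using 1.5 mM directly could eliminate every colony, probably because dispersed cells lack a culture's shared capacity to exhaust diamide.

Fresh plates will contain 0, 40, 75, 150, 225 or 300 µM, with pretreatment, kanamycin and inoculum identical to the screen. Spacing is tight because a twofold change either way can produce satellites or bare agar. The accepted dose must yield well-separated, satellite-free colonies at 40 hours. Growth confined to controls will trigger a lower series, with no extension of incubation.

Cells examined will equal kanamycin-resistant CFU/mL × mL per plate × plate count, an upper bound on independent insertions.

Colonies collected at 16, 24 and 40 hours will be recovered without diamide, then retested at equal inocula in 1.5 mM broth alongside at least three parental wells per plate. Provisional hits must reach OD600 0.5 more than one standard deviation ahead of the parental mean. Confirmation will require clean deletions tested across several concentrations.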